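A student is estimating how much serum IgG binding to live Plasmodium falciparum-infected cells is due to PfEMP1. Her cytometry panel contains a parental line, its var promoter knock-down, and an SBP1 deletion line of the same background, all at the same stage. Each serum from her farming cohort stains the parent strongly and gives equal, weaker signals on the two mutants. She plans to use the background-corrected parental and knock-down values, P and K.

**When would K be a misleading baseline?**

It misleads when the knock-down retains surface PfEMP1, whose antibodies are then credited to other antigens. Mild trypsin treatment or an SBP1 knockout would give a lower baseline.

**Is that happening in her experiment?**

No. Deleting SBP1 blocks PfEMP1 transport to the surface, yet it lowers binding no further than the knock-down does. Leftover PfEMP1 makes no detectable contribution.

**How should she proceed?**

She should follow her plan without adding a digestion, assigning (P − K)/P to PfEMP1 and K/P to all other targets together.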